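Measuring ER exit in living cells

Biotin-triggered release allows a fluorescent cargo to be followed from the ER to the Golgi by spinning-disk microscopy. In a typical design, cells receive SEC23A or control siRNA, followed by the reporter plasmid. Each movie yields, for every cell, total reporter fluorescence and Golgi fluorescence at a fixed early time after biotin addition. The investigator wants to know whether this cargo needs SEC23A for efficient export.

Only one paralog is depleted, and SEC23B can probably handle light traffic alone. The defect may thus emerge mainly in bright cells, which expression caps exclude and averages swamp.

Retain them, using unsaturated exposures. Sort cells into low, medium and high expression with shared boundaries per replicate, taking the control's brightest fifth as high. For each class, report median background-corrected Golgi/total in knockdown relative to control, making high the main comparison. Inhibition could rise from about 10% to 30%, but that is uncertain for this cargo, so plot transport against expression.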